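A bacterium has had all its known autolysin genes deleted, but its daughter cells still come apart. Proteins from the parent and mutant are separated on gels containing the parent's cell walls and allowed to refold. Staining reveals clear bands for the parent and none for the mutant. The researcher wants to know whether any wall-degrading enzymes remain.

Most people would first load more protein or borrow another strain's walls.

**1. Why might both attempts fail?**

Clearing requires loss of material, and a densely cross-linked mesh probably stays together when a weak enzyme nicks it. Extra protein may not overcome that, and foreign walls may suit the enzyme even less.

**2. What should go into the gel instead?**

Use a poorly cross-linked mutant of the same strain, such as one lacking class A penicillin-binding proteins in Enterococcus faecalis. Confirm that muropeptide monomers have increased relative to oligomers. Wash and autoclave exponential-phase cells, acid-strip and rewash half, and cast each half separately at about 0.2% weight/volume. Both are needed because polymer removal can improve or eliminate digestion. Run extracts and supernatants, and allow 72 hours of renaturation before staining.

**3. How should the outcome be judged?**

Compare gels made with identically treated parental cells, since the approach rests on a single enzyme in one species. A new band needs identification, deletion, complementation and confirmation with purified protein. Blank lanes leave open enzymes that need partners or cannot refold.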